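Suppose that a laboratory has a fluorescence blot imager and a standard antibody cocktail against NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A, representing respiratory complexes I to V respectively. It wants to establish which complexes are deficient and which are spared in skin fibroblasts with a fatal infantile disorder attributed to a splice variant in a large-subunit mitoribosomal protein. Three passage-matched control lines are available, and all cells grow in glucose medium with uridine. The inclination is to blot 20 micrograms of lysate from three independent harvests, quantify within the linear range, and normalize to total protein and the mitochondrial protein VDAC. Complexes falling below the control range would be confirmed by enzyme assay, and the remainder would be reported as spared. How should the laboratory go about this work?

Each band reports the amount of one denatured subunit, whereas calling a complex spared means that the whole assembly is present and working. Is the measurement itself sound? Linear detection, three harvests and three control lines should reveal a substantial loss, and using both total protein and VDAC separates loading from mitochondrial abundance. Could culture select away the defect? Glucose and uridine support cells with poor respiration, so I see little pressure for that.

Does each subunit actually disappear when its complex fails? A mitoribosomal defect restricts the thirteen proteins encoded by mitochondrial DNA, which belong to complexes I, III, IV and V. Imported subunits such as ATP5A can linger in incomplete assemblies. Can I at least rely on MT-CO2, which is among the thirteen? Complex IV needs three mitochondrial products, and a partial translation defect need not deplete them equally. Having enough of one does not demonstrate a working enzyme, yet the plan would never test it.

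Logic takes me only as far as that doubt, and the rest has to come from what experiments on such cells have shown. A normal MT-CO2 band can accompany real complex IV deficiency in fibroblasts, even in lethal disease, while the imported subunit COX4 drops. Examples are too scarce to say how often, and persistence of a long-lived protein is only a possible explanation.

My advice is to blot as intended and run enzyme assays on every complex, especially complex IV, however normal its band looks. Probe COX4 too, on its own membrane and never as a loading control. I am fairly sure that requiring normal activity as well as normal subunits will give a defensible list of spared complexes.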